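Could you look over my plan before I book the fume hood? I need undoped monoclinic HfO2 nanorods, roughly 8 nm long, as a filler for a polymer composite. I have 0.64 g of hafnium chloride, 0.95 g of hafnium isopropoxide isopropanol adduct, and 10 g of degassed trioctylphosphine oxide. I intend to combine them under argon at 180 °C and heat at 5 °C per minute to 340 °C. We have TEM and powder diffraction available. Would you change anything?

I would run it as you describe. That heating schedule causes trouble when the target is tetragonal hafnia, because crystals seem to nucleate during the climb and grow along one axis. People who need that phase have to add the mixed solids to solvent already at 340–390 °C. You are asking for monoclinic rods, which are exactly what the gradual climb produces.

1. Weigh and seal the precursors in a glovebox. Your masses give 2 mmol of each.
2. Add them to the solvent at 180 °C under argon with good stirring. Use a shield and vent into the hood, since flammable and corrosive vapors can come off.
3. Ramp at your planned rate to 340 °C and hold for two hours.
4. Let the flask cool to about 80 °C, then wash the product with acetone.
5. Confirm the monoclinic phase by powder diffraction, and measure a few hundred particles by TEM.

Expect rods around 8 nm long and 3 nm wide. If yours are close to that, go on to the composite.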